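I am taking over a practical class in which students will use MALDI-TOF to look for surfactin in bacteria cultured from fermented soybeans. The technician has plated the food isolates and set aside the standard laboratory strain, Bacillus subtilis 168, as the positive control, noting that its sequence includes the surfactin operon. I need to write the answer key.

That control needs replacing. Strain 168 has the operon, but its activating enzyme, Sfp, is defective, so students would mistake a correct negative for a failed extraction. I will get a chemically verified surfactin producer and run it beside 168 and the food isolates before class. I will measure cell washes and supernatants separately, since a lipopeptide can be missed in the wrong fraction. The key will list what each strain actually shows, checked by blanks, adducts and fragmentation. Neither reference status nor possession of the genes guarantees a peak.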